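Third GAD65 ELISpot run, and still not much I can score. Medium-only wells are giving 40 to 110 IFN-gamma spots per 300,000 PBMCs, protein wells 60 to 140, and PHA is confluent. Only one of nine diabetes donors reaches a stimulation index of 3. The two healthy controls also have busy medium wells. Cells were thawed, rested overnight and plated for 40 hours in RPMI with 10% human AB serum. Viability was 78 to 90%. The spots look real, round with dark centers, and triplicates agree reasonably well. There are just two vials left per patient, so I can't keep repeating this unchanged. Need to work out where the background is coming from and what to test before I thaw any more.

With controls also affected, I'd suspect the AB serum lot first, then stressed cells and the long incubation. Run one plate using healthy PBMCs:

1. Compare current serum, another lot and serum-free medium, from thawing onward. A drop with both alternatives implicates your serum.
2. Compare your usual handling with a DNase thaw and an overnight rest at 2 million/mL, followed by washing and removing clumps.
3. Include cell-free wells to exclude reagent artifacts, and tetanus toxoid to confirm real responses survive.

Stop a duplicate plate at 24 hours. If everything stays high, compare fresh with frozen cells to check your banking.

Thaw patients only once background is below about 10 spots with recall intact. GAD65 responses are often small, so these runs are inconclusive rather than negative.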